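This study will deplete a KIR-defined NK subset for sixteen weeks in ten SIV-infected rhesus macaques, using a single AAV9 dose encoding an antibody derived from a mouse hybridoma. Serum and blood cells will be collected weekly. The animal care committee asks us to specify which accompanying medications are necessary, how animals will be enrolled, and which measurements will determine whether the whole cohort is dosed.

Most protocols would begin by grafting the antibody onto rhesus frameworks or immunosuppressing every animal. We will hold both in reserve, because mouse variable domains can sustain depletion in SIV-infected macaques without either, and grafting does not guarantee freedom from anti-drug antibodies (ADA). As the basis of that tolerance is unknown, enrollment will be staged.

Three AAV9-seronegative animals, with target allotypes that bind the antibody and the cohort's infection schedule, will receive 3 × 10^12 genome copies/kg intramuscularly. The vector will carry unchanged mouse variable domains, C9-tagged rhesus IgG1 with M428L/N434S, and three miR-142 target sites.

For each animal, we will plot serum antibody, ADA, target counts and tag-positive cells through week 13. A rise in ADA alone will not count as failure. Antibody collapse accompanying that rise will prompt an amendment to try another clone, grafting or immunosuppression. Absence of both antibody and ADA will prompt vector testing, and persistent tag-positive cells will prompt a change of antibody. If antibody plateaus and targets remain absent, the other seven animals will be dosed without immunosuppressants.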